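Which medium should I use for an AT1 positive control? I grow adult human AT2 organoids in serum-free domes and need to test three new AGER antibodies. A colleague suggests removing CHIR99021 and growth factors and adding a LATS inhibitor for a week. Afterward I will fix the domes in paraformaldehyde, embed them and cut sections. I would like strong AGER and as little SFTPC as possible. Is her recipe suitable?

Yes, use her recipe. It induces AT1 markers strongly and eliminates SFTPC staining, which is what your control needs.

That combination causes trouble when people must recover living single cells, for example for sorting or metabolic assays. Adult organoids can turn small, dense and vacuolated, and pulling them apart damages the cells. For those jobs, it is better to add the inhibitor to complete expansion medium and accept a mixed, largely transitional culture.

You are fixing the domes whole, so nothing has to survive dissociation. Keeping the medium complete would just leave you with SFTPC-positive cells you do not want.

Expand for about ten days, then switch to the withdrawal medium with inhibitor. TRULI at 10 µM is a reasonable starting dose. Feed every two to three days, and fix after the week. Process untreated domes alongside as your AT2 comparison, and include a section without primary antibody to assess background. If possible, add a validated AGER antibody to confirm induction. Do not expect flat AT1 morphology inside the domes.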